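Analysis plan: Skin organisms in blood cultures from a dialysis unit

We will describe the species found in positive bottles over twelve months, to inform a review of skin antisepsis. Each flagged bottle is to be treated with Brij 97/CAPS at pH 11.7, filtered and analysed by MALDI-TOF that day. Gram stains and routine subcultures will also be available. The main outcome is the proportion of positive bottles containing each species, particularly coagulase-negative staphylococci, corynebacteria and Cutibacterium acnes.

The outcome includes C. acnes, which the proposed preparation may selectively remove. Despite its thick wall, it is reportedly lysed by this buffer and lost on filtration, as Neisseria meningitidis often is. Counting direct identifications could therefore make it appear absent. Support for the mechanism is thin and findings elsewhere are mixed, so the study laboratory must verify performance locally.

**Primary outcome.** Species proportions will come from colonies. For C. acnes, untreated broth will be subcultured anaerobically. This is the main protection against undercounting, since stronger extraction cannot replace lost material. Neither milder lysis nor detergent-free differential centrifugation will be substituted without validation.

**Verification before enrolment.** Each target species will be seeded into bottles containing blood, whatever its wall type. Escherichia coli will serve as the positive control, and colony identification will confirm database coverage.

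**Direct testing.** For compatible species, 1 mL of broth will receive 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. After being pipetted twenty times and held for two minutes at room temperature, it will be filtered, washed three times and spotted twice. Spots will be overlaid with 0.5 µL of formic acid, dried and covered with 1 µL of matrix.

**Recurrent failures.** Equal aliquots of blood-free suspension will be exposed to buffer or saline and filtered, and their spectra compared. We will calculate relative recovery as the ratio of retained cells in the buffer aliquot to those in the saline aliquot. Counts will be microscopic, because identification does not require viability. Failure with buffer alone will prompt a change of chemistry, with no increase in exposure.

**Isolated failures.** Spots will be examined for inadequate transfer, and spectra for haemoglobin near 15, 7.5 and 3.7 kDa, which signals insufficient washing.

**Reporting.** For each species, agreement will equal correct direct identifications divided by bottles yielding that species on subculture. Unidentified bottles will stay in the denominator, and no pooled rate will be presented alone. All bottles will be subcultured, since direct testing usually names only one member of a mixture.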